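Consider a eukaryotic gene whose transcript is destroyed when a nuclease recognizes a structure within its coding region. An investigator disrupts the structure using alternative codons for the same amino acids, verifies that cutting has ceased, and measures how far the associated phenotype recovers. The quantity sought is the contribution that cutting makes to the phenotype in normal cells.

These measurements arise from competition between RNA production and every route of removal. With synthesis s, background decay b and cleavage c, abundance is s/(b + c). Ideal recoding gives s/b. Recoding that creates a splice acceptor adds spliceosomal decay d, giving only s/(b + d), although cleavage is zero.

To isolate c, you must therefore exclude d. Search the edit for acceptors, compare a functional in-frame deletion of a few codons, and test whether disabling the upstream donor restores the missing rescue while doing little alone. Estimate from whichever allele shows no new junctions by RT-PCR.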